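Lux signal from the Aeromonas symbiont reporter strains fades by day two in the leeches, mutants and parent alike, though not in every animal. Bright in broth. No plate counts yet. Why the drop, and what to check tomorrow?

Most likely the bacteria are still there but giving less light. Aeromonas grows quickly after a blood meal and then levels off, and luciferase needs oxygen, reducing power and energy, all of which can fall in the crop. Since the parent fades too, the mutations are unlikely to be responsible.

The next candidates are reporter loss, especially if it is on a plasmid, and lower colonization in some animals. Blood also absorbs blue-green light strongly, so meal size and posture can add scatter.

Tomorrow, take three or four bright and faded leeches, including the parent, and work through these checks:

- Weigh and image each animal in the same position with the same exposure, then collect the crop contents.
- Read a sample immediately and again after a minute of shaking in air. A rapid jump indicates oxygen limitation.
- Plate serial dilutions with and without the reporter's antibiotic, using your strain's own marker if possible to exclude native Aeromonas. Low counts on both mean poor colonization, while low counts only on reporter selection mean construct loss. Image the plates to catch dark colonies.
- Dilute some contents into fresh broth and follow the light for an hour. Recovery faster than growth could explain suggests metabolically quiet cells.
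- Add equal amounts of bright culture to crop fluid and buffer to measure how much light the blood hides.

If counts are high and colonies glow, colonization is fine. Use lux for early time points and CFU thereafter. For plasmid loss, move the reporter into the chromosome with mini-Tn7. For low counts, standardize inoculum and meal size, and try heat-inactivated blood, since complement stays active in the crop for a while.

If lux is driven by a regulated promoter, it may simply have switched off, so include a constitutive lux control next time and save some crop contents for RT-qPCR.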